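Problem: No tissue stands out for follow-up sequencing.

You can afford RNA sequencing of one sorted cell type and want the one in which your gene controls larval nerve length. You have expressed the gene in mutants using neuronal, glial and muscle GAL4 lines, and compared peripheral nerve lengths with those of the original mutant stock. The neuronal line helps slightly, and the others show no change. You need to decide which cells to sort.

Each length reflects both the restored gene and the driver's own effect. A driver inserted in a needed gene, as repo-GAL4 is, can shorten mutant nerves further, so substantial rescue may look like no change.

Before choosing cells, measure mutants carrying each driver without the rescue construct (D). Match the driver chromosome and reporter to the corresponding rescue group (R). Calculate R − D with its confidence interval for each line, and shortlist tissues on those gains. Partial gains may only reverse driver damage, so confirm your choice with an independent driver before sequencing.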